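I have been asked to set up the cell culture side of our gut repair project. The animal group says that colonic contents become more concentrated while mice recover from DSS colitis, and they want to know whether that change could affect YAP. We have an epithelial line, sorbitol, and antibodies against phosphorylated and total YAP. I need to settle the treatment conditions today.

My blot will reflect whichever response my dose engages. The regenerating colon gains only about 100 mOsm/kg, so I need 0.1 M sorbitol for 20 minutes. That should lower YAP phosphorylation through OXSR1, apparently without NLK, and induce target genes. Borrowing the customary 0.2 M or more would activate LATS and raise phosphorylation, giving me the wrong sign. Evidence for the mild response is thin and labs disagree, so I will compare 0, 0.05, 0.1, 0.2 and 0.4 M at matched time and density, and check CTGF and CYR61 transcripts.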